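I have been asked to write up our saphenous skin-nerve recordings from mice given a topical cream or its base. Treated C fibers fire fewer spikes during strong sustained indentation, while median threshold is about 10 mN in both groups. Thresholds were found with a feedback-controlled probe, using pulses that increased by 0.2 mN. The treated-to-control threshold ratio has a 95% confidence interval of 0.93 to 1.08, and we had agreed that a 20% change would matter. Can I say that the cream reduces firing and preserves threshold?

I would hesitate if these were von Frey thresholds. Neighboring filaments often differ about twofold, so matching medians can conceal a substantial rise, and I would need the force at the first spike on a continuous, controlled ramp.

Our probe, however, advanced by about 2% of a typical threshold, with no hand application. A meaningful shift could not hide between those increments, and the interval excludes our 20% margin. No further recordings are needed. I will report reduced suprathreshold firing with preserved threshold, giving the ratio and its interval.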